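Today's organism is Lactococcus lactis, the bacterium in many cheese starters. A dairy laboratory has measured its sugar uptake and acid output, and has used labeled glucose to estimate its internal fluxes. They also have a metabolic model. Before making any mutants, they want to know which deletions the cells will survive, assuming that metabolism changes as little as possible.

You might minimize summed flux changes, absolute or squared. But write one reaction with tenfold coefficients, and its flux falls tenfold. Identical chemistry becomes cheaper to change, and even the survival prediction can flip.

So compare metabolite turnovers. Split reversible reactions into nonnegative directions, then total each internal metabolite's production, coefficient times flux. That factor of ten cancels. Block the deleted reactions, keep steady state and flux bounds, and minimize the summed absolute turnover changes from the parent. Read growth from the biomass flux. This is Minimization of Metabolites Balance.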